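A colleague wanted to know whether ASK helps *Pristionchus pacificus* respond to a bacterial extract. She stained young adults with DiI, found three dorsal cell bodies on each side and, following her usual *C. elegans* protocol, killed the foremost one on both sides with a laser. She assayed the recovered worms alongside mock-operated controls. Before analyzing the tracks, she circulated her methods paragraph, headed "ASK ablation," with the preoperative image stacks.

The controls are appropriate, but the ablated neuron was probably ADF. In this species the putative ADF fills with DiI and ASI does not. The row therefore looks like the ASK, ADL, ASI row of *C. elegans* while most likely consisting of ADF, ASK and ADL.

Before interpreting any behavior, she should reopen the stacks and locate ADL by its axon, which avoids the amphid commissure and enters the nerve ring laterally before branching up and down. She should expect it at the back of the row, with ASK immediately ahead.

If the axons are unclear, she can stain fresh adults with DiO, which labels ADL and the more ventral ASJ. Within the row, *Ppa-odr-7* should mark the cell she targeted and *Ppa-odr-3* the middle one. Two cilia on a bulbous base would further support ADF.

If these checks agree, she should relabel the existing group "putative ADF ablation" and repeat the operation on the middle cell. Both names rest on anatomy, so neither guarantees the function known from *C. elegans*.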